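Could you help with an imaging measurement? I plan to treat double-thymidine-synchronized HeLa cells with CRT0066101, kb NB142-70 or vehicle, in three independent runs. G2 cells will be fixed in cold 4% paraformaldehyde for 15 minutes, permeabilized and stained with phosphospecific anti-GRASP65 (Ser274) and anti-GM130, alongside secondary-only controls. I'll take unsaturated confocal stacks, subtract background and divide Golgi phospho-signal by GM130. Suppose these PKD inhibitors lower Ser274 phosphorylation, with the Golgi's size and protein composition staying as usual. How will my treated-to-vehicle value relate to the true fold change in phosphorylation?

Let's write what we measure as specific phospho-signal plus leftover background, divided by GM130. Losing GRASP65 protein would mimic dephosphorylation, since we normalize to a different protein. But a false halving would require losing half the GRASP65, and we have stipulated normal Golgi size and composition. Both protein amounts therefore cancel between treatments.

Next we ask whether the staining stays proportional. As a rough estimate, 50 µL of antibody at 1 µg/mL holds 2 × 10¹¹ molecules. Against that, 100,000 cells with perhaps 10,000 to 100,000 phosphorylated sites each offer 10⁹ to 10¹⁰ targets. The antibody is in roughly twentyfold excess or more, so it should label a similar fraction of sites in both groups. Even filling every accessible site would preserve proportionality, and the detector is unsaturated. Fixation takes minutes, which is comparable to phosphate turnover, but the cold slows the enzymes and both groups are handled alike, so any loss should largely cancel.

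That leaves off-target binding by the primary antibody, which secondary-only controls cannot reveal. If it contributes a fraction b of the vehicle signal and the true fold change is f, we read b + (1 − b)f. With a rough allowance of 10% for a phosphospecific antibody, a true 0.50 reads 0.55, and a true 0.20 reads 0.28. We would need nearly half the signal to be nonspecific to turn a halving into a drop of only a quarter, and nothing here points to that.

So we should expect the treated-to-vehicle value to fall below one and approximate the true fold change, with any residual background making the decrease look slightly smaller. The plan works as a relative measurement. If we need a precise figure for near-complete inhibition, a phosphatase-treated coverslip will help establish the floor.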